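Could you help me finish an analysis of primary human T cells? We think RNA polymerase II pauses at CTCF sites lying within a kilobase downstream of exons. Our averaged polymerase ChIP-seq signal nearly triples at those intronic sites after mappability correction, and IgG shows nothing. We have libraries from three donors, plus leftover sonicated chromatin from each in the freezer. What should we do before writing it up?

Sequence that leftover chromatin as input, to about the ChIP depth. Input alone can rise two- to threefold at intronic CTCF sites despite flat IgG, so it could account for your entire signal.

1. Process ChIP and input alike, deduplicating each library before pooling and counting read midpoints.
2. Choose an unbound control for each site, matched for transcript and distance from the splice site.
3. Plot binned ChIP and input at CTCF sites (Ct, It) and controls (Cc, Ic).
4. Compute R = (Ct/It)/(Cc/Ic) and apply Fisher's exact test to those counts. Calibrate the threshold by shuffling labels while keeping each site's ChIP and input together.
5. Verify that transcription start sites remain enriched over input.

Should R stay near one, write that you detect no average enrichment beyond input. Should it rise, make sure falling input is not responsible. Even then, nonspecific recovery remains possible, particularly in highly expressed genes. Claim pausing only if an independent assay, such as GRO-seq in T cells, shows a sense-strand peak at the same position.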